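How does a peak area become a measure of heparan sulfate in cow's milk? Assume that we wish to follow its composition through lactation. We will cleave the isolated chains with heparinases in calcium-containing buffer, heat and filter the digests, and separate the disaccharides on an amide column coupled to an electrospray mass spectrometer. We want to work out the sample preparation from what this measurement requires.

Isomeric disaccharides share a mass, so their areas depend on separation. With calcium-containing digests, amide separation fades relatively quickly unless EDTA is included. Heating alone is therefore insufficient.

Area also depends on ionization, which PEG can suppress. Polyethersulfone and polypropylene plates release PEG-like polymers into water/acetonitrile, so cutoff alone cannot determine the filter.

These premises rest on bench observations, the first on BEH Amide without a matched comparison. The procedure follows: bring finished milk digests to 2.5 mM EDTA, heat at 95 °C for 10 minutes, centrifuge, and filter through a 30 kDa cellulose plate.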